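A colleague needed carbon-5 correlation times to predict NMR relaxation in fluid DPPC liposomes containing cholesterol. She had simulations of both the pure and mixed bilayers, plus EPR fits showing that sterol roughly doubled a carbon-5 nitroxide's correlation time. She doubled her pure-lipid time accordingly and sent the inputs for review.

The doubling is probably wrong. Simulated upper-chain segments can become much more ordered with almost unchanged correlation times while the label slows. A fixed-diffusion cone model would wrongly shorten the time instead. At each composition, fit the P2 autocorrelation of the host's H–C–H plane normal to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², obtaining order S and time wτ1 + (1 − w)τ2 separately. For the NMR inputs, fit the C–H bonds themselves, which behave differently. Reports across laboratories are mixed, so test against measured relaxation.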